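A fluorescent sensor gathers at a cell's bottom membrane when the signalling protein Rho is activated there. In blood vessel cells, the regulator DLC1 can abolish this gathering while a whole-cell assay shows undiminished active Rho. The unaffected pools drown out the suppressed one. In general, a total understates any change confined to one of its parts.

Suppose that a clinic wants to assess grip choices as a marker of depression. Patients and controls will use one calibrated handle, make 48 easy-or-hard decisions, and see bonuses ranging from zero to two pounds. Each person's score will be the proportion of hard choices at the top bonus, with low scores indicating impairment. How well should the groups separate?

They may separate poorly. Patients who weigh the bonus correspond to the suppressed membrane, and those who choose hard throughout correspond to the unaffected pools. The latter can be about three times as common in patients as in controls, and they earn perfect scores. They raise the patient mean, hiding a deficit in the rest, and make patients look more willing at zero bonus.

Published findings are mixed, so the clinic should check before judging the marker. It should inspect each person's choices across all bonuses, count always-hard responders by group, and report the separation with and without them. Those responders should be listed as inflexible, since their perfect scores do not establish healthy motivation.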